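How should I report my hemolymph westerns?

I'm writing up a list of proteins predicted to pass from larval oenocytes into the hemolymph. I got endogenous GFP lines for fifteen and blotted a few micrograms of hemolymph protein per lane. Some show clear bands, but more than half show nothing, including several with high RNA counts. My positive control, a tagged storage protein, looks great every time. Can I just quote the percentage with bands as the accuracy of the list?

That percentage mixes the quality of your list with the sensitivity of your blot. GFP can interfere with folding or secretion, proteases can separate it from its partner, and faint bands get lost in antibody background. You could be missing half or more of the true positives. The evidence for that size is thin, so find out what happens on your bench.

The essential addition is a panel of proteins already known to circulate. Get five at minimum, and more if you can, with endogenous tags like yours. Match the spread of your candidates in abundance, size and processing. Five more storage proteins would probably make the blot look better than it is.

Bleed, load and image panel and candidates alike, including an untagged stock and an intracellular GFP stock. Use one rule throughout: the band must repeat, match the fusion size, be missing from the untagged stock and exceed leakage. Label the rest "not detected, inconclusive."

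Don't discard controls that stay blank, because they are the measurement. If they all stay blank, fix the assay first. Otherwise, k detected out of n gives sensitivity s = k/n and a miss rate of 1 − s. Quote the 95% Wilson limits for s:

[k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84)

Now set your count beside 15 × s. Were s one third, fifteen real proteins would produce only about five detections. Landing near that expectation is consistent with a good list, without confirming any blank. Landing far below suggests false candidates or an easier panel. Report both rates together.

Your high RNA counts don't turn blanks into negatives. Check whether expression matters by comparing detected and undetected lines with a Mann–Whitney test.

Finally, chase the missing proteins you care about by enrichment or by overexpressing a tagged version in oenocytes. The latter establishes only that they can reach the hemolymph.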